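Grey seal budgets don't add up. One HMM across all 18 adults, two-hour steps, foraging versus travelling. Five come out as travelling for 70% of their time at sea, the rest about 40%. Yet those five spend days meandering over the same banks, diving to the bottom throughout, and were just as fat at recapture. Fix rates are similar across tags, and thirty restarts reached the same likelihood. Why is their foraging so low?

Most likely the model is counting broad searching as travel. Seals can search both tightly within patches and loosely around them, and a pooled HMM with one foraging state pushes some of the looser movement into travelling. Days of bottom diving over the same banks, with normal fattening, suggest those five simply search more broadly. Your restarts show that you've probably found this model's best fit, but can't tell you whether two states are enough.

The quickest check is to colour their tracks by state, then plot their step lengths and turns on the banks against the fitted distributions and their own transits from the haul-out. Look for bank steps longer than the other seals' but distinct from their own commutes. Then refit all 18 together in momentuHMM with focused search, broad search and transit. Keep the extra state if it picks out the meandering and confines transit to fast, directed movement, since BIC alone tends to favour more states. Compare each seal's focused, broad and total search to see whether the gap survives. Broad search can include slow travel, so call the total putative foraging.

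Individual effects on step length and turning, or fitting the five separately, are useful cross-checks, but make states harder to compare and still allow each seal only one search scale. Individual effects on transition probabilities alone won't fix it, because the state definitions stay shared.

If bank movements and transits look alike, the next suspect is that two-hour steps can't distinguish them. Each step spans many dives, and a seal feeding steadily along a bank can look as though it's commuting. Add a dive variable, such as the proportion of each step spent at the bottom, and try 30 to 60 minute steps if your fixes support them. Grey seals also dive to the seabed in transit, so bottom time is more useful than depth alone.

Also check whether the other thirteen have inflated foraging. With only two states, resting at sea usually lands in the slow one. If their foraging includes long surface periods or loitering near haul-outs, add a resting state.

Should the states still not separate, report time spent bottom diving on the banks as your foraging index for all 18. I wouldn't report the current 70% versus 40% as a difference in effort.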